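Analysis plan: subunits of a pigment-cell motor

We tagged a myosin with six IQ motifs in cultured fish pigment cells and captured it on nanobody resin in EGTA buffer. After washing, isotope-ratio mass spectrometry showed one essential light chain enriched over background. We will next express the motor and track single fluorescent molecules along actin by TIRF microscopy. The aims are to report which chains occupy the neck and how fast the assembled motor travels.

These ratios arise from proteins that bind in the lysate and then survive washing, so they favor whichever chain dissociates most slowly. Calmodulin can fall to background in EGTA even if it fills most sites on the working motor in EGTA. We will therefore treat the essential chain as one candidate and test calmodulin regardless of enrichment.

1. We will repeat the capture in 1 mM EGTA and in 1 mM calcium, each against an IQ-deleted control, keeping candidates from either.

2. We will coexpress the heavy chain with the essential chain and calmodulin, adding free calmodulin during purification.

3. As the decisive test, we will titrate each chain into the motility buffer, separately and together, covering 0–10 µM calmodulin. We will record the moving fraction and fit v = v0 + (vmax − v0)C/(EC50 + C), where C is added concentration, v0 is unsupplemented speed, vmax is the plateau, and EC50 gives half the gain. Rescue will suggest vacancies. If extra essential chain reduces that rescue, probably through competition, we will supply it by coexpression alone and keep calmodulin saturating. A fully occupied, unresponsive motor will need no supplement.

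4. We will coexpress each motif, fused to a soluble carrier, with each candidate. Stoichiometric copurification will identify tight sites, while negatives will remain inconclusive.

5. We will cosediment the motor with actin and measure the light-chain ratio against purified standards of each, avoiding albumin-based heavy-chain estimates. Gentle crosslinking in a glycerol gradient, followed by size exclusion with multiangle light scattering, will give the mass and hence the total count.

6. We will check that cellular recruitment requires the IQ motifs, since speed cannot establish native composition.

Calcium can strip calmodulin from myosins, so better capture in calcium will not justify adding it to tracking buffers. Sites assigned only through reconstitution will be reported as inferred.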